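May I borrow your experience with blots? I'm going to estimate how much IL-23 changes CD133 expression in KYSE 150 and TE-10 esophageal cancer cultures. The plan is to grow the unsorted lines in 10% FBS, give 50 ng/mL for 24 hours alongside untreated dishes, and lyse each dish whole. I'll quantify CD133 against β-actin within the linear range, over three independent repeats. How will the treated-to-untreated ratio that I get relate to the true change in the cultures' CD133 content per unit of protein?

The first thing I notice is that these are unsorted lines in serum, where CD133 is likely to be concentrated in a minority of cells. A whole-dish lysate averages those cells with all the others, so twice as many positive cells would look the same as twice as much CD133 on each. Does that distort your number? It doesn't, because you are asking about CD133 per unit of culture protein, and that average is just what the lysate contains. The negative cells make the band fainter, but they belong in the denominator in both treated and untreated dishes. A day of IL-23 is also unlikely to move actin's share of total protein by much.

So with background subtracted and both bands in the linear range, your ratio should estimate the true fold change directly. A real doubling should read as about two, give or take ordinary blot scatter of roughly 20–30%. Calculate the ratio within each repeat, and report the geometric mean and spread separately for each line.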